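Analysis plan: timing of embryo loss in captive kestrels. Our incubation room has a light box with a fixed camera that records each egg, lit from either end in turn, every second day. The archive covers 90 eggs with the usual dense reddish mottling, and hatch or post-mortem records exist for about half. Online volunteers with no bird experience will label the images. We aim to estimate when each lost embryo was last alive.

The primary score will be the air-cell boundary in the blunt-end image, which stays crisp in life and blurs as dead contents break down. Volunteers will mark a sharp, smooth border ALIVE, a blurred border or vague cavity NOT ALIVE, and a poor image UNREADABLE. Vessels will not be required, because mottling can hide them, which would misclassify living embryos and date deaths too early.

A distinctly edged, uniformly dark shadow at the pointed end will tip doubtful cases toward life. Shadow size will be ignored. Hatched eggs will define the age at which the boundary becomes dependable, and earlier blurring will count as inconclusive. Eggs that never developed a growing, distinct shadow will be classed as probably infertile.

Evidence for this cue comes from one other species and does not cover its use alone. Volunteers, given age-matched references, will therefore first score separate known images blind. We will report each volunteer's fractions of living and dead embryos correctly identified, and kappa between volunteers. No egg will be discarded without expert recandling.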